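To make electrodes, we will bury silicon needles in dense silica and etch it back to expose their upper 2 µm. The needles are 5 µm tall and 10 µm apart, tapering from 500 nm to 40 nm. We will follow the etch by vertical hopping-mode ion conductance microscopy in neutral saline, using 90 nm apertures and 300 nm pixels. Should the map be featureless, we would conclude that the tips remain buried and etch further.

A reviewer might first ask whether the insulator swells over the tips in saline, but dense silica does not swell appreciably.

My concern is that the endpoint relies on sensing something nearly parallel to the sensor's path. Where height is registered by a fall in current, such a surface can pass unnoticed, probably because it gets so little in the way.

The exposed shafts would be under 3° from vertical, with tips far smaller than a pixel. The pipette could descend beside them and stop at the silica. Buried and correctly exposed needles would then give much the same map, and further etching would strip insulation that you need.

A flat vertical scan cannot show that no sharp tips protrude, since they may vanish completely. Please specify a pipette and hopping axis inclined at about 33° to the wafer. Hops above 9.2 µm should clear even fully exposed needles. Measure protrusion after rotating into substrate coordinates. As the supporting evidence is slight, validate the endpoint on a piece with exposure confirmed by electron microscopy, where the angled scan should recover the known protrusion.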